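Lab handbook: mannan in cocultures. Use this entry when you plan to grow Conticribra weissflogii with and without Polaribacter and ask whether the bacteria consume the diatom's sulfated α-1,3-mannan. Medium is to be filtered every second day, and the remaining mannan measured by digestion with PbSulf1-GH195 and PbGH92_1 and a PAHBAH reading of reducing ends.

1. Enrich every filtrate by anion exchange. Limited, anecdotal experience indicates that the enzymes can be inactive in unpurified medium, which could pass for complete consumption.
2. Wash with 0.5–1.2 M NaCl, collect at 1.35–2.5 M and desalt. This removes other anionic glycans and concentrates the mannan, covering both suspected causes, inhibition and dilution. Expect about four-fifths recovery.
3. Spike a portion of each sample, and buffer, with equal amounts of pure mannan near the lowest level that matters. Keep unspiked and heat-inactivated controls to establish baselines.
4. Digest with 0.01–0.1 mg/mL of each enzyme in 10 mM MOPS, pH 7.5, with 500 mM NaCl and 3.5% sea salts. Read by PAHBAH, which responds linearly.
5. Subtract unspiked from spiked signals. A smaller gain in sample than in buffer reveals interference.
6. Digest a mannan dilution series to find the detection limit, correcting for enrichment and losses.
7. Record a negative as "not detected", with its limit, only when gains agree and sensitivity is sufficient. Otherwise mark it inconclusive, enrich again and repeat before claiming consumption.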